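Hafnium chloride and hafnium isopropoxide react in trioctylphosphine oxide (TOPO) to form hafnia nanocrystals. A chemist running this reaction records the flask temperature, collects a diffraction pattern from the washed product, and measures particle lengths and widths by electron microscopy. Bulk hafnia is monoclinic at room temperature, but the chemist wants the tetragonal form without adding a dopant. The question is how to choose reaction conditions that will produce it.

Drop the premixed solids, 2 mmol of each, into 10 g of degassed TOPO already held at 340–390 °C. Add them in one portion under argon, stirring vigorously behind a shield in a hood.

To see why, write a particle's free energy as G = gV + γA, where g is the bulk free energy per volume and γ is the surface energy. The tetragonal phase pays a bulk penalty Δg but is thought to save Δγ at the surface. It is therefore favored when A/V exceeds Δg/Δγ. For a sphere, A/V = 6/d, so the diameter must be below 6Δγ/Δg. The predicted limit is about 3.6 nm, though slightly larger dots can still be tetragonal.

Now follow a mixture warmed gradually to 340 °C. Nuclei probably appear between 200 and 340 °C, where they lengthen along one axis, and the product is monoclinic rods. Capping the final temperature cannot remove that interval. Hot addition skips it and leaves small, rounded crystals, with 390 °C giving slightly smaller tetragonal dots. This mechanism is inferred, so confirm the phase by diffraction.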